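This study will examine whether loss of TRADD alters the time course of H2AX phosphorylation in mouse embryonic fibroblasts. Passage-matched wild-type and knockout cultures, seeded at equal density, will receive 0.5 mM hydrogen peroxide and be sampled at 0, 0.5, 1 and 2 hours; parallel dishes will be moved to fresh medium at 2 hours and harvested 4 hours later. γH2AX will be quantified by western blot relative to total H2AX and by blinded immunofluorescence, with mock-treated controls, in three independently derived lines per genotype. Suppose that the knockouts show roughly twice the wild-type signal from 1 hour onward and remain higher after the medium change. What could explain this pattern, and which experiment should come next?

A twofold excess that persists after washout will be read as evidence that TRADD limits the accumulation of γH2AX after oxidative stress. The main candidate explanations are that knockout cells sustain more DNA damage, for example through poorer peroxide clearance, that they repair it more slowly, or that they signal more strongly from the same damage.

The attribution to TRADD would fail if the difference reflected a peculiar cell line, unequal peroxide dose per cell or unequal histone loading. Three independent lines per genotype, matched passage and density, and normalisation to total H2AX make these unlikely. Apoptosis can also generate γH2AX, but a difference at 1 hour is early for that, and the images will show whether the signal comes from condensed, dying nuclei.

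A higher signal after washout will not by itself indicate slower repair, because the knockouts begin recovery from a higher level. We will therefore compare the fraction of induced signal lost in each genotype.

The next experiment will be alkaline and neutral comet assays over the same time course, with added early recovery points. More initial breaks with normal rejoining would indicate greater damage, slower rejoining would indicate a repair defect, and matching comet curves would point to altered H2AX phosphorylation or dephosphorylation. Whichever mechanism emerges, a consistent pattern across the lines will support the conclusion that TRADD loss heightens the γH2AX response to peroxide.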